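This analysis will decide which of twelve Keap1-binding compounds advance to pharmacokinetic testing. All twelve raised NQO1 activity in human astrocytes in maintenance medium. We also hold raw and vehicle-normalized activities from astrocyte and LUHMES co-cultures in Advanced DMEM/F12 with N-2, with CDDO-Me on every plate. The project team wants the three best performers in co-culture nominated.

Ranking will proceed only if CDDO-Me clearly induced NQO1 in co-culture. We expect roughly 1-fold, because this base can saturate astrocytic Nrf2 independently of neurons, cAMP and GDNF. Ranking would then merely order noise.

If the reference is flat, no compound will be rejected. We will compare basal and induced activity in astrocytes alone across maintenance medium, the current medium and Neurobasal/B-27, before considering supplement omissions or further replicates. We will rescreen in whichever alternative preserves a low baseline and induction, first verifying neuronal differentiation and co-culture responsiveness, which remain unproven for Neurobasal/B-27.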